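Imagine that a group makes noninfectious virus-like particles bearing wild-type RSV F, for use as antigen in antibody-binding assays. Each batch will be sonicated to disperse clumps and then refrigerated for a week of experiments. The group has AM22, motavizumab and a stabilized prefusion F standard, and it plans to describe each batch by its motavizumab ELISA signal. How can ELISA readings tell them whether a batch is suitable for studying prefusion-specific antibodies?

Start with what each antibody sees. Let P be the concentration of prefusion F and N the concentration of other detectable F. Motavizumab reports T = P + N, whereas AM22 reports P. If F loses its prefusion epitope but still binds motavizumab, P falls while T stays put. The planned reading therefore cannot answer the question. Such selective loss occurs within days in some refrigerated crude RSV stocks. It isn't established for these particles, which is the reason to measure it.

1. Capture the particles with an antibody that blocks neither detector, so that both readings reflect the antigen present.

2. Titrate the sample and standard with each detector. Raw absorbances cannot simply be divided, since the antibodies give different signals per unit of F. The prefusion standard binds both and supplies a common scale.

3. For each detector, choose an absorbance in the linear range. Let S be the standard concentration giving it, and D the sample dilution factor giving it.

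4. Equal absorbance means equal standard-equivalent concentration. The undiluted concentration divided by D therefore equals S, so P = S(AM22) × D(AM22) and T = S(motavizumab) × D(motavizumab).

5. Calculate R = P/T. The amount of material cancels, leaving an estimate of the prefusion share.

6. Separate preparation from storage by measuring R at harvest, after sonication, and after one, three and seven refrigerated days.

The decisions follow from where R changes. A low starting value calls for a different preparation, beginning with dropping sonication. A steady, high value means refrigeration suffices for that week. If P and T both fall, investigate antigen loss or capture.

If R declines during storage, use the particles on the day they are made. For batches that must keep, first try a formaldehyde titration around 0.05%, at 25 °C for 24 hours. Too much fixative can suppress total F binding as well, so select the treatment that keeps both R and T high through day seven.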